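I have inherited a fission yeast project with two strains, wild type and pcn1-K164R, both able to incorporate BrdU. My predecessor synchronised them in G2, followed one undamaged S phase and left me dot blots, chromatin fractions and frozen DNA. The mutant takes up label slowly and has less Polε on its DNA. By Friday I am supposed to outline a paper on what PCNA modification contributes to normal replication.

My first concern is that K164R changes the clamp as well as removing a modification site. Deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and deleting either Rad18 or the SUMO ligase Pli1 does not detectably lower bound Polε. So Friday's outline can say that the allele impairs replication and is probably partly defective. It cannot say that these data suggest a role for modification.

I need rad18Δ, rad18Δ K164R and pli1Δ beside my two strains, with S-phase entry scored separately from progression. I will credit ubiquitylation only where rad18Δ and K164R share a defect and the double is no worse. Slightly late entry should qualify. Anything confined to K164R is an allele effect, and rad18Δ becomes my working strain.

Its defect could hide in bulk measurements, so I will do the following.

1. I will collect synchronous BrdU time courses and calculate global progress, G, as dot-blot signal divided by the signal after replication finishes.
2. I will sequence BrdU immunoprecipitates and divide depth-normalised counts by unreplicated input in bins of about 300 bp.
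3. I will multiply each enrichment by G and divide by that bin's fully replicated value.
4. I will fit each bin against G with a cumulative normal curve and compare strains at G = 0.25, 0.5 and 0.75.

Late regions between origins should lag while early origins keep pace. I will check origin usage in hydroxyurea, look for less loaded PCNA in late S phase and test for extra gaps with S1 nuclease. Ubiquitylation blots need denaturing extracts, since native ones lose the modification.

PCNA retention helping Polδ finish Okazaki fragments remains only a model, and single deletions cannot exclude redundant modifications. Other labs' results are mixed, so I must see this pattern in our own strains before relying on it.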